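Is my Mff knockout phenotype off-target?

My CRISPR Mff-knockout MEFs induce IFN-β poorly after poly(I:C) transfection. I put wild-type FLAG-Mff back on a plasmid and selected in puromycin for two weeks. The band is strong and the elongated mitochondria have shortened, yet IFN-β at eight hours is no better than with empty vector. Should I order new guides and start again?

Hold off on the guides until you have checked Mff phosphorylation. With stable expression, wild-type Mff can become heavily phosphorylated at the AMPK site, serine 146 (numbering varies by isoform). That form drives fission, while MAVS clustering relies on the unphosphorylated form. Your band and your images are therefore both compatible with an add-back that cannot signal.

Blot phosphorylated and total Mff in your line and the parental MEFs, and compare the ratios. Treat extra wells for two hours with 2 mM AICAR or 20 µM compound C for high and low references.

Then repeat the rescue without selection. Lipofect about 1.25 µg of plasmid per six-well well, wait roughly a day, and transfect 1 µg/mL low-molecular-weight poly(I:C) for eight hours. Include unstimulated wells and matched empty-vector controls, and repeat the blot. Look for IFN-β above the knockout level and punctate mitochondrial MAVS.

For a permanent line, S146A can rescue, though it loses normal AMPK control. This explanation rests on limited evidence, so let your own blot and transient rescue decide.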